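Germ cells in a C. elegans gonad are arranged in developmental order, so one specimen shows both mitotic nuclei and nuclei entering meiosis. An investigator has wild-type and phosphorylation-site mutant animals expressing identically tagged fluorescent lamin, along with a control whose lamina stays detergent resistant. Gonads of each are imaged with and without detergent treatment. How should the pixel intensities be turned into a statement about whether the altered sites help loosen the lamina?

1. Begin with what produces the signals. At meiotic entry, lamin becomes extractable and partly relocates to the nuclear interior. Residual phosphorylation may support the first change without the second. Normal extraction therefore cannot establish normal loosening, and relocation needs its own measurement.

2. Detergent removes the loosened lamin whose location we need. It follows that unextracted gonads must supply this main readout. Using them only for normalization discards it.

3. A projection places the top and bottom of the envelope over the interior. Use single equatorial confocal planes, exposed so that the interior exceeds background.

4. Write the mean rim intensity as b + kR and the mean interior intensity as b + kN, where b is background, k is local imaging efficiency, and R and N are lamin levels. Subtraction removes b and division removes k, giving Q = (rim − background)/(interior − background), approximately R/N.

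5. Relocation is a change from the mitotic state, so each gonad provides its own baseline. Identify the transition zone by its crescent-shaped nuclei and form D = mean transition-zone Q/mean mitotic Q. Inward movement yields D below 1, whereas no movement yields about 1.

6. Nuclei in a gonad share an animal and a preparation, so the gonad is the replicate. Choose numbers from pilot variance and compare D between genotypes directly.

7. Obtain extractability separately. Apply 0.5% Triton X-100 in PBS for five minutes, fix for ten in 2% formaldehyde, wash, and image within a day. Calculate 100 × meiotic rim/mitotic rim per gonad. Wild type should lose signal at entry and recover resistance by mid-pachytene, and the resistant control should keep its signal.

8. Combine the results. Raised D with resistance means strongly impaired loosening. Raised D with normal extraction means the sites contribute, probably with others. If neither changes, no effect is detectable, and larger site combinations come next.

The ratio's extra sensitivity rests on little evidence, so check its behavior in your own controls. Neither quantity measures stiffness or proves that a site is phosphorylated.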